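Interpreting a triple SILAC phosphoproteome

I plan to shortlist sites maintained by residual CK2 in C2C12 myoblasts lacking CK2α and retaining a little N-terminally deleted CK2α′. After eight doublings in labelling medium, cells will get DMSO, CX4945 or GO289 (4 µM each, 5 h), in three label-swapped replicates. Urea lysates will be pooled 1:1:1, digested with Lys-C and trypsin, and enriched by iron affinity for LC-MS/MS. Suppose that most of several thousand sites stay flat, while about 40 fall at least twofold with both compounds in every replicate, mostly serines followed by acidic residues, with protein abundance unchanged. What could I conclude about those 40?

I picture a myoblast that has spent eight doublings getting by on very little CK2. When either inhibitor enters, that remaining activity falls within minutes, while phosphatases keep working. Over five hours, sites that turn over quickly lose phosphate, and stable ones barely move. At harvest, urea denatures kinases and phosphatases alike, preserving that state if washing is quick.

Could the cell be feeling inhibition of other kinases? CX4945 can inhibit CLK and DYRK kinases, and scarce CK2 makes such effects relatively more prominent. However, GO289 is chemically distinct and more selective. To explain my list, both would have to suppress another kinase enough to halve phosphorylation at mainly acidic sites. Those off-target kinases prefer basic or proline-containing motifs, so this is unlikely beyond an occasional site.

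Could the cell instead be arresting or dying by hour five? It may be starting to feel stress, but a change of state large enough to explain my result should move many cell-cycle and stress sites. Thousands of flat sites and unchanged protein abundance argue against that.

I would conclude that these 40 are strong candidates for sites maintained by residual CK2, supporting the view that truncated CK2α′ is active in these cells. I would rank those with an acidic residue at +3 highest. A few may be indirect, so proving direct phosphorylation would take a kinase assay, and the list will miss CK2 sites that turn over slowly. The shortlist stands as planned.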